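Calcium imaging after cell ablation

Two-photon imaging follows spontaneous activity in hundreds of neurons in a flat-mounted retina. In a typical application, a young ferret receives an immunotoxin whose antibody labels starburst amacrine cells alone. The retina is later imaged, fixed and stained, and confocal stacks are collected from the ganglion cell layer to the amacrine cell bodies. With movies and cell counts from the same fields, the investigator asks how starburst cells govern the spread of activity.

These stacks stop too soon. Horizontal cells occupy the far edge of the inner nuclear layer and may be depleted as heavily as the intended target, even beneath a well-populated ganglion cell layer. Selective labeling offers no guarantee, since toxicity depends on which living cells take up the conjugate and how vulnerable they are.

Reserve tissue for vertical sections, taken at the imaging age and matched to controls for eccentricity. Label starburst cells with ChAT, horizontal cells with calretinin and ganglion cells with Brn3a, and measure thickness using DAPI. Because calretinin marks several classes, separate them by depth and shape. Express counts per millimeter, average within animals, and calculate for each class:

Fractional loss = 1 − (treated density / control density)

Verify unexpected deficits with another marker, such as calbindin. How widely horizontal cell loss occurs across conjugates and ages is unknown, so every new preparation needs this survey. Where a second class is substantially reduced, or horizontal cells go uncounted, altered calcium signals can be assigned only to the treatment as a whole.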